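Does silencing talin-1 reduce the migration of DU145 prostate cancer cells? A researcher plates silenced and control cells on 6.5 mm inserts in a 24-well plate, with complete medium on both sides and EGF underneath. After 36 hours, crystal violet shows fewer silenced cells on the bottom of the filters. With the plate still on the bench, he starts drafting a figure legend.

To be stained, a cell must both cross and hold on. Hence the underside total is U = N × p × r, where N is the number seeded, p the probability of crossing, and r the probability of remaining attached. Talin supports adhesion, so silencing could lower r alone and mimic reduced migration.

The cells that let go number D = N × p × (1 − r). Adding the equations cancels r, leaving U + D = N × p. He therefore needs the lower wells.

He should pellet their medium and count viable cells, then fix the floors with 70% ethanol, rinse twice gently with PBS, and count about eight random 100× fields. Multiplying cells per cm² by 1.9 gives the floor total, and adding the floating cells gives D. Multiplying underside cells per cm² by 0.33 gives U.

If U + D matches the control, weaker anchoring is the likely explanation. If it also falls, reduced crossing is supported, provided viability checks and a repeat with division blocked agree.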